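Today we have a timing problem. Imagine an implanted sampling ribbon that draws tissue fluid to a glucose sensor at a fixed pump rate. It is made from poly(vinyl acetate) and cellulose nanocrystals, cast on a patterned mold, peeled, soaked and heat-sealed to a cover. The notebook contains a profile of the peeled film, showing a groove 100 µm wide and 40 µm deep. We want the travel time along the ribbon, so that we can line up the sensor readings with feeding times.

Travel time is volume divided by flow, so you will be tempted to multiply width, depth and length straight from the notebook. But when was that depth measured? It was measured before sealing, which leaves a simply cast channel with perhaps a quarter to half of its depth. Your delay could be several times too long, assuming fluid gets through at all.

So first we build a channel that lasts. Dry the film, leave it on the mold, and press the pair between PTFE sheets at ninety degrees Celsius for one hour. Press the cover too. Use the lightest load that lets samples survive bonding. Only then do you cool, peel, soak and seal.

We also narrow the channel to about fifty micrometers. At a hundred, even a pressed roof can sag and stick inside the body. That guidance comes from limited experience with one formulation, so examine your ribbons after removal.

Now cut a bonded ribbon and measure its open area A. With length L and flow Q, your mean delay is AL/Q. Confirm it by timing a dye pulse.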